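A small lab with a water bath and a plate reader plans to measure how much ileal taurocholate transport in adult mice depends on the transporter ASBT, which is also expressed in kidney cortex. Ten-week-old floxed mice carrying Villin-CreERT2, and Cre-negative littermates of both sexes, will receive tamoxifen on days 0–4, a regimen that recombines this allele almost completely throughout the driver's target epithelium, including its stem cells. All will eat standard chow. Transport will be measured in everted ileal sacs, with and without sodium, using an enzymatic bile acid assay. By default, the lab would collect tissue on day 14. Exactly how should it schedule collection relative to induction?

Your collection date needs to allow existing ASBT protein to disappear and the acute effects of induction to settle. Mouse ileal epithelium renews in roughly three to five days, so the ten days between your last dose and day 14 allow about two or more rounds of replacement. Because the stem cells are almost completely recombined, the replacement cells will also lack ASBT. Neither leftover protein nor repopulation by intact cells gives you much reason to move the date.

Tamoxifen can affect bile acid handling, but your Cre-negative littermates receive it too. Cre activation can also stress crypts, which those controls would not reproduce, although this is generally transient and ten days allows time for recovery. Renal ASBT should not affect your timing, since an isolated sac has no contribution from the kidney.

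A more relevant difference is that deletion causes bile acid wasting, reducing ileal FXR signalling and increasing hepatic synthesis. That would complicate a measurement of whole-animal absorption, but you supply the taurocholate yourself, so both genotypes face the same concentration. Downstream handling proteins may decline, yet they act after the entry step you have removed, and there is no established alternative sodium-dependent apical route to take over. These responses also begin as ASBT disappears, so collecting earlier would risk residual transporter without cleanly avoiding them.

Your control tissue may carry more endogenous bile acid than the knockout tissue, and the enzymatic assay will detect it. However, that carryover is present both with and without sodium, so it should largely cancel in the subtraction, as should passive leak.

None of these concerns makes another interval a better choice. Keep collection on day 14, ten days after the final tamoxifen dose, for both genotypes and both sexes.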